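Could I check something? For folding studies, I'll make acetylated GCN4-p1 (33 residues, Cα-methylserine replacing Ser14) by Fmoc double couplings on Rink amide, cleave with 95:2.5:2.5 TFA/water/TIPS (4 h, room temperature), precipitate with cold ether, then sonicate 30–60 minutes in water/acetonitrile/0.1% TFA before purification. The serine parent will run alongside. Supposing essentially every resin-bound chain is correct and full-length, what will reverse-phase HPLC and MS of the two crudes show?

If the chains are correct on the resin, I need only follow cleavage and work-up. Both peptides see the same acid, so it is tempting to assume that side reactions will match. But the extra methyl changes reactivity as well as mass.

In strong acid, a serine hydroxyl can attack the preceding carbonyl through a five-membered ring, moving the chain from nitrogen to oxygen. Protonation of the released amine traps the ester. For ordinary serine in TFA this is usually minor. In methylserine, the fully substituted α-carbon favours ring closure, and rearrangement relieves a crowded amide. Roughly a tenfold acceleration would turn a percent or two into a prominent peak, and that is quite plausible for geminal substitution. Over four hours, I would expect substantial conversion that the parent won't reveal.

Would the work-up undo it? Reversal needs an unprotonated amine, and 0.1% TFA is around pH 2, so the ester should persist through sonication and chromatography. Some might hydrolyse if the bath warms, but an hour at that pH should leave most intact.

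So I expect one dominant correct peak from the parent, and probably two substantial peaks from the variant, both 14 Da heavier than the parent. One is the intended peptide and the other is the Leu13–methylserine14 ester, probably eluting earlier because it has an extra charge and an interrupted helix. I can't predict the ratio, and the ester could even dominate, so the largest peak with the right mass may be the wrong compound. I'd hold an aliquot at pH 7–8 for a few hours and reinject it, looking for the ester peak to convert into the amide. If it does, I'd treat the whole crude that way before purification and shorten future cleavages as far as arginine deprotection allows.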